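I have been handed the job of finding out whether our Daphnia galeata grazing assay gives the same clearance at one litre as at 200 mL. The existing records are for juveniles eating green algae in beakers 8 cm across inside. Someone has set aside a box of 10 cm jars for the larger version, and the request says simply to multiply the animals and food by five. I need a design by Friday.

These numbers come from animals swimming around and meeting algae, so anything that alters swimming can alter clearance. Water that is deep for its width brings more resting, slower movement and lower clearance, even when oxygen and blanks look normal.

Our beakers hold water 4 cm deep, so depth over diameter is r = 0.5. The jars would hold 12.7 cm, giving nearly 1.3. I could easily blame volume for a drop caused by shape.

Using D = (4V/(πr))^(1/3), I need vessels 13.7 cm wide, filled to 6.8 cm. I'll also run both volumes at the jars' ratio and test the interaction, since matched proportions still leave depth different. A litre is beyond the evidence, so I must measure the effect's size myself.

That makes four geometries, run together, each with six grazed vessels and six blanks. I'll match body size, animals per litre, food and intermittent stirring, and check oxygen. Clearance will be volume times ln(final blank density/final grazed density), divided by animal number times hours.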